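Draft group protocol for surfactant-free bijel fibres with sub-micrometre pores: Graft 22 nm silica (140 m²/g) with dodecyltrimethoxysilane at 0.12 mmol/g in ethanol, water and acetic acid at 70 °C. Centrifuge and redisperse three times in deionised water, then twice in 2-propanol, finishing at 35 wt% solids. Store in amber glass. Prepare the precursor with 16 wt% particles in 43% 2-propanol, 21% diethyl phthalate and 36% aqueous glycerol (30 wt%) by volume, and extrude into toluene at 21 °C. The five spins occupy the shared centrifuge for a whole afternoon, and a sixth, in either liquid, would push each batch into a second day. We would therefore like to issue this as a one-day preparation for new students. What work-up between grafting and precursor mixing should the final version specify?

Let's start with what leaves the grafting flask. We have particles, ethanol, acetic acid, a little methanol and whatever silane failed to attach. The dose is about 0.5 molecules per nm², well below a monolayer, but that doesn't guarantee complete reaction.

The two 2-propanol washes give unattached silane a way out, so we should keep both. The low dose also tells us something about the particles themselves. Silica carries roughly four silanols per nm², so we have only about one silane for every eight sites. Most of the surface remains ionisable, and while the draft fixes the grafting carefully, it leaves that majority in whatever state an acidic reaction and unbuffered washes produce.

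Whether this state persists in alcohol, or which state we want, cannot be worked out from the recipe. It is an empirical feature of these bijels that the last pH in water carries through to the fibre. Washing alone leaves about pH 3 and pores around 10 µm, whereas about pH 8 gives sub-micrometre networks at this coverage. Greater ionisation accompanies the change, though it is not a proven cause.

We should specify three water washes, adjustment of the third redispersion to pH 8 with 0.1 M NaOH, and two 2-propanol washes, ending at 35 wt% in amber glass. Adding base costs minutes and no sixth spin, so we keep the one-day preparation. Students should record the meter reading before transfer. Because the best pH depends on the silica and its coverage, we should confirm pore size across the first fibre by confocal microscopy.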